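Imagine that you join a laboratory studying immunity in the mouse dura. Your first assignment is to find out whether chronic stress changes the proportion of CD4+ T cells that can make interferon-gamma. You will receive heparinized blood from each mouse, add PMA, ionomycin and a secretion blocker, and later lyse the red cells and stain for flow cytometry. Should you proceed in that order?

Cytokine staining comes from cells that have spent hours being stimulated while their secretion is blocked. Solid tissue must also be dissociated, either beforehand or afterwards. That choice deserves a pilot in mouse dura, where stimulating whole and then digesting gives substantially better immune viability than stimulating a suspension. But look at what is in your tube. Blood is already a suspension, and there is no digestion step to move. So include your unstimulated controls and viability dye, and stimulate the blood just as you intended.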